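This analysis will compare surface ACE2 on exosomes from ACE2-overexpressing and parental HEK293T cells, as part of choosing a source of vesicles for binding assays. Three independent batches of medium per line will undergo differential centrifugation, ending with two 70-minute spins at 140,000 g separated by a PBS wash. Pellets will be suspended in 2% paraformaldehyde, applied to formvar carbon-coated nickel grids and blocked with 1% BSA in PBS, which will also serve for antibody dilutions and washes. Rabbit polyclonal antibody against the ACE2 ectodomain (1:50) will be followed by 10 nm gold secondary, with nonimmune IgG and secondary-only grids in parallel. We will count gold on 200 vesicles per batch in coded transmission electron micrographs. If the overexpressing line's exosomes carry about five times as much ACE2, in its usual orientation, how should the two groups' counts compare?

Whole-mount immunogold labelling detects epitopes exposed on the outside of vesicles adsorbed to the grid. ACE2 is a single-pass membrane protein, and exosomes keep the orientation of the plasma membrane, so its large ectodomain faces the antibody without any need for permeabilization. Mild paraformaldehyde fixation generally leaves enough epitopes for a polyclonal antibody to recognize. Only a fraction of the molecules will acquire gold, but that fraction should be similar for the two lines because they are processed identically.

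The overexpressing line should therefore give clearly higher counts, with more gold per vesicle and a larger proportion of labelled vesicles. The difference should be severalfold, approaching five after background subtraction if labelling is sparse. It need not be exactly five, since background raises the low parental count proportionally more, and crowding can limit labelling on the most heavily loaded vesicles. Many parental vesicles, and some from the overexpressing line, will carry no gold.

We will calculate mean gold per vesicle for each batch, including the zeros, and subtract the matching nonimmune IgG value. Secondary-only grids should be almost bare. The comparison will use the three batch means per line as replicates, and if parental counts are close to background we will report the difference instead of an unstable ratio. Consistently higher counts across batches will indicate more accessible surface ACE2 and support choosing the overexpressing line for the binding assays.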